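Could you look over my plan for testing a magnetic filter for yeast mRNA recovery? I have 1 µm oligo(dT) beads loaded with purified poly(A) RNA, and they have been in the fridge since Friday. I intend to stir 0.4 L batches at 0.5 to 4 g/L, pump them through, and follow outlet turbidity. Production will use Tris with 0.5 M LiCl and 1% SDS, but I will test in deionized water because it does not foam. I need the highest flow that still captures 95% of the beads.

Run the test in your production buffer. In deionized water, RNA-loaded beads can agglomerate within about five minutes, even under vigorous stirring. Expect roughly 3 µm toward the bottom of your concentration range and 6 µm at the top. In the LiCl and SDS buffer they stay near 1.1 µm, although salt screening alone would suggest the reverse. Agglomerates are easier to catch, so a flow chosen in water could lose beads in production.

Here is how I would proceed.

1. Calibrate a sonication probe from the warming of water, using P/V = ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity. A rise of about 0.7 °C per minute corresponds to 50 kW/m³.
2. Suspend the loaded beads in production buffer and sonicate each 0.4 L batch for one minute at that power before its run. A few days in the fridge can produce clumps of 5–10 µm even in this buffer.
3. Begin at 4 g/L, where agglomeration would be fastest. Measure size immediately and every five minutes while stirring, with the same buffer in the instrument. Confirm under a microscope that the beads are mostly single.
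4. Calibrate turbidity with dispersed beads, step through your flows, and calculate capture as 1 − C_out/C_feed. Choose the highest flow that holds 0.95 through the intended batch load.
5. Keep sizing the feed throughout. Clumping lowers turbidity at the same bead mass as well as improving capture. If the median drifts, sonicate again or model the measured distribution.
6. Compare binding capacity before and after sonication. It should survive this mild treatment, but the integrity of bound RNA is not established, so examine an eluate by electrophoresis.

This guidance rests on one bead type with purified RNA. Repeat the size checks in yeast lysate and in your dilute wash and elution buffers, which may act more like water.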